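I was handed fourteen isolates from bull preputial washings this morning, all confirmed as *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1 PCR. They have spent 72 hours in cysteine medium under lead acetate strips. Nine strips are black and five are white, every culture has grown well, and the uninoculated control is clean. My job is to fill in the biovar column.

These colours arise when cells release H₂S from cysteine, which biovar intermedius does and biovar venerealis does not. However, roughly one intermedius isolate in five has not marked the paper by 72 hours, and good growth does not exclude that. I will enter nine as intermedius and five as pending. Those five stay sealed and microaerobic at 37 °C until day five, when most slow producers will have shown themselves. Any still white get the L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis.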